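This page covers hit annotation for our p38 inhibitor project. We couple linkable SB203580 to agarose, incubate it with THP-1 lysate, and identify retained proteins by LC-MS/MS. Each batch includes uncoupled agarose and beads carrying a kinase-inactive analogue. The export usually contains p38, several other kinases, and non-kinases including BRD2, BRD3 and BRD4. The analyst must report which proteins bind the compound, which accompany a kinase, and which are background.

1. Measure enrichment against uncoupled agarose. Do not subtract the analogue's binders, because a kinase-inactive compound may still bind bromodomains.

2. Record enriched BRD2, BRD3 and BRD4 as putative direct binders, noting that indirect capture remains possible. This is the decisive step. Linkable SB203580, VI16743 and other dissimilar kinase ligands enrich all three, and an acetyl-lysine pocket can accept compounds with no familiar mimic.

3. Keep that label even if CDK9 appears. Its presence does not show that it carried anything, and BRD2 and BRD3 lack the motif that links BRD4 to it.

4. Run separate titrations of free ligand, a BET inhibitor, and a selective inhibitor of the suspected partner kinase, because this ligand's record rests on enrichment only. Free ligand tests specificity alone. BET-inhibitor displacement with retention after kinase removal supports direct binding, whereas following the kinase in its selective titration supports partnership.

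5. Locate the site with pocket mutants, using BRD4 Y97A for the first bromodomain and Y390A for the second, since either domain could contribute.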